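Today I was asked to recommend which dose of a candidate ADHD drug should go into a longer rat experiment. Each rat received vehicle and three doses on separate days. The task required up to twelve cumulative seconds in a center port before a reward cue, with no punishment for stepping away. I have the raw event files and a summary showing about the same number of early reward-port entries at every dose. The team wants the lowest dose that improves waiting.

I cannot choose a dose, or reject the drug, from this summary. It counts only premature responses carried through to the reward port. Most are abandoned earlier, and the drug might reduce those while barely moving the completed count.

I will therefore rebuild the dose-response curves from the event files. Leaving the center before the cue and quickly coming back, with no reward-port visit, counts as a premature initiation. Entering a reward port early counts as a false alarm. I will hide dose labels while deciding which gaps are flicker or disengagement.

For each rat and dose, I need both counts divided by trials, with correction trials removed and multiple events retained. I am fixing the hold split at four seconds now, so easy waits cannot swamp a benefit at long ones. My repeated-measures model will test dose, hold category and their interaction, accounting for sex.

My recommendation will rest on both curves. Since a sluggish rat might also withdraw less, I will check completed trials and mean reaction times and request independent activity data.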